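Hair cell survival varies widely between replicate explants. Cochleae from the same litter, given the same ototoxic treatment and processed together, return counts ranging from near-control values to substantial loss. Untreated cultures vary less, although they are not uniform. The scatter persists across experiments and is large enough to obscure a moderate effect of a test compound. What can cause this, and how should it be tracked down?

The likeliest cause is uneven dissection injury, which treatment amplifies, followed by sampling different positions along the base-to-apex sensitivity gradient. Check in this order:

- Recount existing samples blind, over 200 µm lengths at fixed percentages of cochlear length. If the scatter shrinks, sampling or scoring was responsible.
- Photograph explants before dosing, exclude torn, folded or detached ones by preset criteria, and plot survival against dissector and dissection order.
- Look for plate position effects, which suggest uneven exposure. Use one drug master mix, equal volumes and water-filled outer wells.

If scatter persists, run a dose series, since a steep curve magnifies small differences, and try a slightly higher dose. Give one ear of each pup toxin alone and the other toxin plus compound, then analyze as pairs across at least three litters.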